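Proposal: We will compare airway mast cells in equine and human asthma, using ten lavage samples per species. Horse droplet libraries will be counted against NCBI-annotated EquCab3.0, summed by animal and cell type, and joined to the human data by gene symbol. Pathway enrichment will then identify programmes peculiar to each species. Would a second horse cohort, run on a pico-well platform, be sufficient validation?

Review: Both cohorts would inherit their gene identities from one annotation, and the join takes those identities on trust. When a gene carries someone else's symbol, it is paired with the wrong counterpart. This creates two false differences, one loss and one gain, and both recur in every replicate analysed with that reference.

In EquCab3.0, the entry called RET is probably tryptase. You could thus conclude that horse mast cells lack a major protease and favour receptor tyrosine kinase signalling, and the second platform would be expected to agree.

Please schedule an identity check ahead of the join and any further cohort. Define mast cells by MS4A2, FCER1A, LTC4S, HPGDS and GATA2. If tryptase is missing, examine their highest fold-change markers for implausible names, beginning with RET. Align the encoded protein with human tryptases, looking for close homology, the catalytic triad, and a length near 275 residues instead of 1,100. Do this on your own release, which may already be correct. If the protein is tryptase, amend the mapping before orthologue conversion and enrichment, and compare it with human TPSAB1 and TPSB2 together, since this evidence cannot separate them.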